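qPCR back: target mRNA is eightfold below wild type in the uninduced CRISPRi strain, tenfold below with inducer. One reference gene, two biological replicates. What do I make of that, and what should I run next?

Most likely your dCas9 is leaky, and there is enough without inducer to give nearly full repression. This is common with a good guide. Eightfold and tenfold differ by only about a third of a cycle, so with two replicates you should treat them as indistinguishable. You probably have a knockdown, but the uninduced strain cannot serve as its negative control.

The other possibility is that wild type is a misleading baseline. Antibiotics, plasmid burden or growth phase could lower the target or shift your single reference gene. Look at the raw Cq values now: with equal RNA input, the reference should be similar across strains and the target about three cycles later in the CRISPRi samples.

Next, run wild type, a non-targeting guide strain and your targeting strain, each with and without inducer. Use three biological replicates harvested at the same OD, two or three reference genes, and no-RT and no-template controls. Check that primer efficiencies are about 90 to 110%. The no-RT control matters because contaminating DNA can put a floor under the signal and hide stronger repression after induction, so it should come up at least five cycles later than the sample.

If the non-targeting strain matches wild type, the repression depends on the guide and leak is your explanation. If it is also low, the background or growth conditions are responsible, and you should calculate knockdown against that strain.

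If you only need a constant knockdown, carry on with this strain and confirm the effect by protein level or phenotype. If you need a switch, reduce basal dCas9 with a weaker ribosome binding site, a lower copy number or a tighter promoter. In E. coli, 0.2% glucose is a quick first try for arabinose or lac promoters, provided the controls get it too. A mismatched guide is an easy alternative, though it may sacrifice some induced repression.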